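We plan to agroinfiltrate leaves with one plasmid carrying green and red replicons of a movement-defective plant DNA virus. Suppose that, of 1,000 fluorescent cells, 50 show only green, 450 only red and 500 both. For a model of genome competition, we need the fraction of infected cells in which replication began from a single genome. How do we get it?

That fraction depends steeply on the mean founder number, λ, so derive λ first.

Assume no spread between cells and independent Poisson founders, with means λg for green and λr for red. A cell escapes green with probability exp(−λg), whatever its red status. The expected green-only (G), red-only (R) and double-positive (B) counts are therefore proportional as follows:

G ∝ (1 − exp(−λg)) exp(−λr)

R ∝ exp(−λg)(1 − exp(−λr))

B ∝ (1 − exp(−λg))(1 − exp(−λr))

Dividing gives B/R = exp(λg) − 1, so λg = ln(1 + B/R). Likewise, λr = ln(1 + B/G). Your counts give 0.75 + 2.40, or λ ≈ 3.15.

Forcing equal means instead gives 4 artanh(f), where f is the double-positive fraction, or 2.20 here. That is only a lower bound, because unequal shares make doubles rarer. Replicons on one plasmid can contribute very unequally, for reasons unknown.

Among infected cells, the single-founder fraction is λ/(exp(λ) − 1). Assuming equal shares would give 27%, roughly double the 14% from all three counts. Use 14%, noting that the estimator's accuracy against known founder numbers isn't established.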